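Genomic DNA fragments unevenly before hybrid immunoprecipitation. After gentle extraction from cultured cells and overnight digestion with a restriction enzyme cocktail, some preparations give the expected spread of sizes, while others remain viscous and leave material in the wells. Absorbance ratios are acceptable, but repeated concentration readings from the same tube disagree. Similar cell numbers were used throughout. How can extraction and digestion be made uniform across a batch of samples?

The viscous preparations are most likely incompletely digested because the DNA never fully dissolved. High molecular weight DNA forms gel-like clumps that enzymes penetrate poorly, which also explains the inconsistent readings. The next suspects are residual protein from incomplete lysis and carryover of SDS, phenol or ethanol, none of which acceptable absorbance ratios exclude.

Disperse the cells completely before adding SDS and proteinase K, use no more than about five million per tube, and lyse overnight at 37 °C. Extract with phenol and chloroform in phase-lock tubes, precipitate, then spool the DNA and wash it three times in 70 to 80% ethanol. Dry only until the liquid has gone, since overdried DNA dissolves badly. Rehydrate in TE overnight at 4 °C and mix with wide-bore tips. Avoid vortexing, high temperatures and RNase A at low salt, which can all cost you hybrids.

Digest equal cell equivalents in 150 to 200 µl using one master mix, with about 30 units of each enzyme, BSA and 1 mM spermidine. Keep glycerol below 5%. Mix gently after two hours, when the clumps have loosened, then continue overnight at 37 °C. Quantify with a fluorescent dye after digestion, when the DNA can be sampled reliably, and normalize the immunoprecipitation inputs then.

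To identify the cause, split a stubborn sample. Dilute one half threefold in digestion buffer with fresh enzymes, and give the other fresh proteinase K and another extraction before redigesting. If dilution is enough, solubility or a mild inhibitor was limiting. If only re-extraction works, improve lysis and washing. A plasmid spiked into a separate aliquot tests directly for inhibition, because it should cut even when genomic clumps do not.

Check every digest on a 0.8% gel before proceeding. If variation persists, lightly sonicate the whole batch to about 300 to 500 bp, then confirm recovery by qPCR at positive and negative loci with an RNase H control.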